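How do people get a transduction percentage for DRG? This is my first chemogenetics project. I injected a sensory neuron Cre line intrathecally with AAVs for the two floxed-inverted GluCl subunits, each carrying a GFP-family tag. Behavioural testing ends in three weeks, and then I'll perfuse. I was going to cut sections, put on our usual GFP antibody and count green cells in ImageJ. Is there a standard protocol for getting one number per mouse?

Best answer: I'd change the stain. Count cells by amplified in situ hybridisation (RNAscope or similar) against the tag's mRNA.

With this route and construct, neurons can hold too little tagged protein for an antibody to distinguish them from their neighbours, possibly because channel fusions build up less than free GFP. Your percentage would then swing with the ImageJ threshold and probably come out low. Hybridisation works regardless of how much protein accumulates.

1. Buy the kit, an eGFP probe and both control probes now. That probe also picks up YFP and Cerulean, but ask the supplier about the match if your tags are codon-optimised.
2. Make sure you have Cre-negative mice injected with the same viruses and left for the same interval. They reveal expression without Cre, which naive tissue cannot do.
3. Fix the ganglia and cut cryosections, keeping everything RNase-free.
4. Treat with hydrogen peroxide, then protease, and hybridise for two hours at 40°C. Take matching sections through with the negative probe for background and the positive probe for RNA quality.
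5. Amplify, develop with Fast Red or a tyramide fluorophore, and costain neurons.
6. Keep acquisition settings constant, draw around each neuron and measure its probe intensity.
7. Calculate the mean and SD for neurons on negative-probe sections. Anything above mean + 2 SD is positive.
8. Divide positives by the total scored, aiming for at least 300 neurons per mouse. Do this for the Cre-negatives too, and don't assume they will be zero.
9. See whether positives match your target population in size or Cre-reporter labelling, and probe spinal cord for spread.

Describe the result as neurons containing mRNA for either subunit. It doesn't establish that both are present or form a working channel.

The warning about antibodies traces to one lab's impression, without paired counts, and other promoters, doses or routes may give enough protein. You can test yours on neighbouring sections of injected tissue, trusting it only if positives are obvious and the counts agree.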